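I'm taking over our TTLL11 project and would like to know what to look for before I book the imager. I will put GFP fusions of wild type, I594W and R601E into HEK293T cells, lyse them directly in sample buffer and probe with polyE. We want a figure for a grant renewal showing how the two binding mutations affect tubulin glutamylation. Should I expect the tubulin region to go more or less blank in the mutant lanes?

No, expect a band to remain. Both mutants should lose much of their polyE staining on α- and β-tubulin, but an unidentified band between the two persists. It is probably another protein that TTLL11 can modify without binding microtubules normally. If you count it, or label it β, your figure could suggest that the mutants still work well on tubulin.

Start by adding empty vector and catalytically dead E441G to the transfection. Blot for GFP to make sure that all the enzymes are present in similar amounts.

Next, pour a gel that will pull the bands apart. The resolving layer is 10%, prepared from 40% acrylamide stock containing 0.54% w/v bis, with 375 mM Tris-HCl (pH 9) and 0.1% SDS, for which you should use Sigma L5750. The stacking layer is 3.5%, with 125 mM Tris-HCl (pH 6.8) and 0.1% SDS. Give it 80 minutes at 150 V in a running buffer of 50 mM Tris-HCl, 384 mM glycine and 0.1% SDS.

The step that matters most comes after transfer. As well as probing with polyE, find α and β using an antibody specific to each. Let those positions guide you in outlining the upper, middle and lower bands individually.

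Use I594W to test your outlines. Both tubulin signals should be fainter, though some may be left. If the lane matches wild type, go back over the band identities and GFP levels. If you see nothing between the subunits, the extra band could be overlapping one, so trust them only once you have seen both fade.

Then examine the middle position in your two negative controls. Equal intensity there means ordinary background, whereas signal that needs active enzyme cannot be subtracted away using those lanes. Should a tubulin antibody stain it, it might be a minor tubulin form, but keep it separate regardless.

In the figure, mark the middle band with an asterisk and graph only the normalised α and β signals.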